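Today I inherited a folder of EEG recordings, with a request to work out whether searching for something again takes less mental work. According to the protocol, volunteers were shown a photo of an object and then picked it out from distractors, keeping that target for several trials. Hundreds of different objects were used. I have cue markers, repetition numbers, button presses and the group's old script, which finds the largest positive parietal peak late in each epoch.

These waveforms arise as someone sees a meaningful picture, recognises it and holds it in mind. I should therefore expect a novelty-related N2, an N400 tied to semantic familiarity, and possibly a frontocentral negative slow wave. All tend to ease with repetition, lifting the voltage. The script might miss that lift, or report it as a larger late positive component and hence more work.

So I need to identify the wave first. I'll use averaged mastoids, baseline to the last 200 ms before the cue, and ignore repetition while viewing Fz, Cz, Pz and the 475–700 ms topography. If it stays negative frontocentrally, I'll replace peak picking with signed Cz means across that span.

The N2 gets its own column (Cz, 200–250 ms), as does the N400 (350–450 ms, electrodes from the overall map). After a Greenhouse–Geisser-corrected ANOVA, I'll read a positive repeats-minus-first difference as shrinkage.

The basis for this interpretation is slim. I'll see whether behaviour agrees, and whether the late effect simply mirrors the N400, before writing anything about effort.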